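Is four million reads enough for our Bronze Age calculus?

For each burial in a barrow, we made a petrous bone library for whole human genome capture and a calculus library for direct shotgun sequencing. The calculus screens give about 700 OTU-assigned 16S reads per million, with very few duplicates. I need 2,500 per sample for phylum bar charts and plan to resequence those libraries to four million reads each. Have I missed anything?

Your plan is sound. Extra depth is needed when the calculus library itself undergoes whole human genome capture. That can roughly halve OTU assignment despite a steady 16S share, under 1% human DNA, and longer human fragments, while leaving phylum profiles similar.

In your project only the bone libraries are captured, so the calculus screening yield still applies. Four million reads at 700 per million gives about 2,800 assigned reads. Check that each library's own yield clears your target, keep the same pipeline, and rarefy to a common assigned count as usual.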